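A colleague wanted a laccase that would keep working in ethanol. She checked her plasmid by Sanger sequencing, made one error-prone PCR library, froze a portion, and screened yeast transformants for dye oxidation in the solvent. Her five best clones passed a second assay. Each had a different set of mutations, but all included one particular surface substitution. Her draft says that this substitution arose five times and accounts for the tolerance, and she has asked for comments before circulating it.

The draft needs to establish how common that substitution was before screening. A variant invisible in the plasmid trace can take over during amplification or cloning, then collect different additional mutations. Five distinct clones may thus reflect one origin. If a fraction f of the library carried a neutral change, all five would have it with probability f^5, or 59% at f = 0.9.

She should plate the frozen portion, selecting only for the plasmid, and sequence about four colonies without regard to activity. Changes shared with the winners are probable background, and a consistently linked silent change would suggest common ancestry. Finding none would argue against dominance, although a claim of enrichment would need a larger sample.

She should also revisit the mutations that differ between winners, especially clustered or chemically similar ones. Each candidate, and the surface substitution, should be rebuilt singly in a clonally purified, verified parent and compared with it in fresh yeast. Those that fail deserve another test with the surface change. Until then, the draft should call its effect unknown.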